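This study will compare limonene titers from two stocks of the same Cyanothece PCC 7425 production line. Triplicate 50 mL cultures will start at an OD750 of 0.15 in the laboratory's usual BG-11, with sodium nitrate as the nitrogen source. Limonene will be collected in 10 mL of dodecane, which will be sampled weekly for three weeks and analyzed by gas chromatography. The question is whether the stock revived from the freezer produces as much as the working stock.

The dodecane will be added at inoculation and left on, so that limonene is trapped throughout the run. Postponing an overlay is useful when the solvent holds back early growth, as it does in dilute cultures of this strain living on urea alone. These cultures will grow on nitrate, where 20% dodecane barely affects them. There is therefore no demonstrated reason to wait, and the usual procedure applies without a timing comparison.

At each sampling, we will record OD750, the volume of dodecane withdrawn and its limonene concentration against standards. For each flask, the final concentration will be multiplied by the remaining overlay volume. We will add the limonene removed in previous samples and divide the sum by the culture volume of 0.050 L.

The main result will be the difference in mean titer between stocks, with a 95% confidence interval and each flask counted as one replicate. Individual titers and growth curves will accompany it. A wide interval will be reported as inconclusive, since triplicates can miss a modest difference.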